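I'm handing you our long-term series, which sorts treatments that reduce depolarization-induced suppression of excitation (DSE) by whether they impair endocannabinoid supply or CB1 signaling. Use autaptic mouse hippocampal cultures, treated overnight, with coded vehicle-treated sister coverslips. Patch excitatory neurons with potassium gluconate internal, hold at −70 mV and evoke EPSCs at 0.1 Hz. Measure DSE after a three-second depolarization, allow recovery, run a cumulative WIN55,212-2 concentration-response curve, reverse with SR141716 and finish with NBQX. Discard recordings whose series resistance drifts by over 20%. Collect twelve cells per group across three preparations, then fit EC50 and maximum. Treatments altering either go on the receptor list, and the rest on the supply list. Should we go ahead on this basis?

The sorting depends on an applied agonist standing in for the cell's own messenger, so I want to see where that substitution could fail. Rundown during a cumulative curve could resemble inhibition, but SR141716 reversal checks this, and the series resistance limit and NBQX cover recording quality and current identity. Sister coverslips handle culture variation. Receptor reserve could conceal a partial loss of CB1 at a saturating dose, but fitting EC50 as well as the maximum should catch much of that.

The harder issue is that DSE in these neurons is mediated by 2-AG, while the test uses WIN55,212-2. These chemically different agonists make different contacts with CB1 and need not favor the same receptor conformations. A treatment acting allosterically, or altering a receptor partner or coupling, could weaken 2-AG signaling while leaving the WIN curve nearly intact, although results on this differ between labs. Vehicle controls cannot correct that, because the discrepancy arises only in treated cells. Since supply is the default category, such a treatment would be filed there without any evidence that supply had changed, and more cells would only make the error look firmer.

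Would applied 2-AG resolve this? It bypasses synthesis while testing the receptor with the relevant ligand. Reduced DSE with a normal 2-AG curve would support a supply defect. A weakened 2-AG response is less decisive, because faster hydrolysis could also cause it, so WIN remains useful as an agonist that escapes that breakdown.

I would not continue sorting on WIN alone. My one change is to require a 2-AG concentration-response curve, against matched vehicle coverslips, before any treatment enters the supply list, including those already there. Normal responses to both agonists would favor impaired supply, an impaired WIN response would favor CB1 or downstream signaling, and loss of only the 2-AG response should remain unassigned between ligand-specific signaling and clearance. I am confident the gap is real, but cannot tell how many treatments it affects.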